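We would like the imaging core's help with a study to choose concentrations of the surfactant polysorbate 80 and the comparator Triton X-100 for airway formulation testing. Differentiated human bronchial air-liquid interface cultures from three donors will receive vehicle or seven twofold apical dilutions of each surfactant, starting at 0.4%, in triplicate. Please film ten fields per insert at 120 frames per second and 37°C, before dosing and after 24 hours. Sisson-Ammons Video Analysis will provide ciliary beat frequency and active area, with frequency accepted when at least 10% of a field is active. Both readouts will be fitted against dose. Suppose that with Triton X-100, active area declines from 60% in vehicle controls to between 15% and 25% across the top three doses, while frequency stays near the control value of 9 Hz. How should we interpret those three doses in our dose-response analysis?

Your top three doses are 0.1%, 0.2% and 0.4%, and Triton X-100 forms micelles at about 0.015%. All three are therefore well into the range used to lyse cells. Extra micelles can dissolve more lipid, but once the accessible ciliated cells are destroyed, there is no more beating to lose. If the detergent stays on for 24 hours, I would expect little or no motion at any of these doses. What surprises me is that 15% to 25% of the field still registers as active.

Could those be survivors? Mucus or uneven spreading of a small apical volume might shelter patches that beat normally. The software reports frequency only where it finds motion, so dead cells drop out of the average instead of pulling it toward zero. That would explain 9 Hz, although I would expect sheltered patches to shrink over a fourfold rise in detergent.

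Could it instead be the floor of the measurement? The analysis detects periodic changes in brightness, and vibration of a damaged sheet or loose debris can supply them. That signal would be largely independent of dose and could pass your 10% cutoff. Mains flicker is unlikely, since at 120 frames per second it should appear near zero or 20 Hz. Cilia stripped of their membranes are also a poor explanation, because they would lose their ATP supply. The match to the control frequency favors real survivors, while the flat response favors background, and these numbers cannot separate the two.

What we need to know, then, is whether those inserts still hold living epithelium. Active area cannot vouch for frequency, because both come from the same brightness changes and could be wrong together. If the tissue is largely dead, fitting either would risk a false plateau that understates the toxicity.

I would treat the three doses as probably cytotoxic and hold them out of both fits until survival is measured independently. After the final movies, run a resazurin viability assay on the filmed inserts for both surfactants, relative to each donor's vehicle controls, and corroborate it with LDH release and transepithelial resistance. Set the viability cutoff beforehand, and do not exclude on resistance alone, since living tissue can leak.

Inserts with low viability and corroborating damage should be plotted separately, reported as cytotoxic, and omitted from both the frequency and active area curves, however convincing their movies look. Inserts that prove viable belong in the analysis, where reduced active area can be read as ciliary impairment.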